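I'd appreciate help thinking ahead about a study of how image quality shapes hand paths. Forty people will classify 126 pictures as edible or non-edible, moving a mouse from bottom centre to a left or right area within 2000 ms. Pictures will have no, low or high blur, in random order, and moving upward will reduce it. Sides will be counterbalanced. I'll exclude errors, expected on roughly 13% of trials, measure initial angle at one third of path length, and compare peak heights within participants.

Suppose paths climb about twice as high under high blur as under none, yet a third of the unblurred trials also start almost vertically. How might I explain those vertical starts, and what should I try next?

Let's put the timings side by side. As rough estimates, a picture needs 250 to 400 ms to steer the hand by category, while a prepared movement can begin within 200 ms and cover a third of its path in another 100 to 200 ms. These ranges overlap, so an early launch can travel well upward before the decision takes hold. With a 2000 ms deadline and random ordering, leaving early makes sense: two thirds of pictures are blurred, and going up both clarifies them and keeps either answer available.

Could dropping errors manufacture the pattern? It can remove wrong-way starts and make the remainder look better aimed. But if a third of the retained trials are vertical and we retain roughly 87%, at least 29% of all trials were vertical. Even if every error were vertical, we would reach only about 42%. Sharp pictures probably produce fewer errors still, so exclusion cannot explain these starts away.

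We should also remember that one third of path length falls farther along on longer paths. That could shift some borderline angles, but a path still vertical at that point has made a real upward excursion, well beyond initial mouse jitter.

Our likeliest explanation is therefore a default upward movement, launched before the decision is complete and encouraged by its usefulness on blurred trials. The doubled height under high blur suggests that people then keep climbing when they need more information. We can first check whether vertical starts on sharp trials have shorter launch latencies and follow blurred trials more often. Next, we should compare mixed blocks with predictable, all-sharp blocks, where a learned sampling strategy should fade. Adding a roughly 400 ms preview before movement, with the same time left to respond, would test premature launching, while making blur independent of height would separate information seeking from simply hedging between the two sides.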